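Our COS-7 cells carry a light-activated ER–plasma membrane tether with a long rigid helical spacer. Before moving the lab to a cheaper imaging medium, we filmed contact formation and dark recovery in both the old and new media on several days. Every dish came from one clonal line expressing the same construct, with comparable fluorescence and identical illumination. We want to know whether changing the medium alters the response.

Compare the two media directly with the standard analysis. Tether design complicates a comparison when rigid spacer length differs between groups. Longer spacers then give faster formation, larger contacts, slower dissolution and a higher residual, opposite to the persistence that effective concentration would suggest. Here every dish has the same spacer, so its length cannot explain a difference, and no spacer series or correction is needed.

1. Apply the same expression limits to both groups. Higher expression enlarges contacts, so consistent cell selection preserves the match you already have.
2. Segment the plasma membrane partner with a top-hat filter and an Otsu threshold. The ER channel contains structures that resemble puncta. Discard intracellular spots that were present before illumination.
3. Extract contact area fraction, mean size and density. Together they show whether a change comes from bigger contacts or from more of them.
4. Describe the rise with A(t) = A₀ + ΔA(1 − exp(−k_on·t)), and calculate ln2/k_on. This separates the speed of the response from its amplitude.
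5. Describe the fall with A(t) = P + (A_peak − P)exp(−k_off·t), using frames taken at non-activating wavelengths. Leave P free as usual, and check that the movie lasts long enough to define it. Calculate ln2/k_off and (P − A₀)/(A_peak − A₀) to distinguish slow recovery from incomplete recovery.
6. Summarize each dish, then calculate the difference between media within each day. Cells sharing a dish are not independent replicates. Report the average differences with confidence intervals.
7. Accept the new medium if those intervals fall within the lab's tolerance for the assay. A wide interval calls for more dishes, because it leaves a meaningful change possible.

Read a reproducible difference as an effect of the medium on the assay. A similar residual in both groups is unsurprising for this tether and is no reason to reject the cheaper product.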